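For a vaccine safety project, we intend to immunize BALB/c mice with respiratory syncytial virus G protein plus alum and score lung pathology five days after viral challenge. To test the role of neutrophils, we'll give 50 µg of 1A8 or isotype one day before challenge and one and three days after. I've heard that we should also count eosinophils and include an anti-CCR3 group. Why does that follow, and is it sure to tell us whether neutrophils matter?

It will expose the ambiguity, but it won't always resolve it.

Your pathology difference reflects everything that 1A8 changes, and this regimen lowers both neutrophils and eosinophils. One comparison cannot separate two losses, so you need a second that removes eosinophils while sparing neutrophils.

Those losses must be measured fairly. About two thirds of the eosinophils here stain for Ly6G, so a Ly6G-negative gate misses most of them. Count CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter instead.

Give anti-CCR3 (6S2-19-4), 100 µg intraperitoneally in 200 µL PBS, one day before challenge and two days after, alongside a rat IgG2b control. Each antibody's percent loss is 100 × (1 − treated count / isotype count). Verify that anti-CCR3 preserves neutrophils and at least matches 1A8's eosinophil loss.

It follows that a pathology change with 1A8 alone supports a neutrophil contribution. If both antibodies shift pathology the same way, their shared eosinophil loss could explain it. In that event, first try 1A8 against isotype in eosinophil-deficient mice, and take a persisting effect as support for a separate neutrophil role.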